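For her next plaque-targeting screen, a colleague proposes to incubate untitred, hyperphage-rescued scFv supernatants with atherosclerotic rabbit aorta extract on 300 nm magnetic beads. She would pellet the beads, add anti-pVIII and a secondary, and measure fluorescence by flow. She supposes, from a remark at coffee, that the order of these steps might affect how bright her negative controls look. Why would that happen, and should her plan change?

The order does matter, and her plan should change. When these beads are spun before anti-pVIII goes in, background grows and becomes less reproducible between 10^9 and 10^10 pfu/mL. Adding washes before and after the antibody also seems to leave it high at the top titre. When the antibody goes into the untouched mixture and washing follows, background remains low and uniform from 10^8 to 10^10 pfu/mL.

The unwanted signal comes from the phage particles themselves, since it appears with no scFv at all. Her present plan could therefore score a high-yielding clone as a binder. Why the order makes this difference is unsettled. Free phage might soak up surplus antibody and take it away in the wash, or early pelleting might catch phage inside bead clumps. The remedy works without her having to choose between these ideas.

She should proceed as follows:

1. Combine 40 µL of beads, carrying about 200 ng of protein, with 100 µL of supernatant and leave them overnight at 4°C. Set up scFv-free phage at 10^8, 10^9 and 10^10 pfu/mL, with a known binder alongside.
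2. With no spin or wash, bring each well to 1 µg/mL mouse anti-pVIII and incubate for one hour at room temperature.
3. Centrifuge for 10 minutes at 8,000 × g and give a single PBS wash.
4. Label with 3.75 µg/mL Alexa 488 anti-mouse antibody and acquire 10,000 events.
5. Select clones whose geometric mean fluorescence is at least twice the averaged scFv-free signal.
6. Titre and sequence those clones, then try them on tissue sections.

If the known binder's ratio to the control drops at high titre, the first thing to try is titrating the anti-pVIII. She can expect somewhat more than half of her hits to stain atheroma, and some rejected clones to stain faintly. She should delete the early spin and use the run as a prescreen for histology.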